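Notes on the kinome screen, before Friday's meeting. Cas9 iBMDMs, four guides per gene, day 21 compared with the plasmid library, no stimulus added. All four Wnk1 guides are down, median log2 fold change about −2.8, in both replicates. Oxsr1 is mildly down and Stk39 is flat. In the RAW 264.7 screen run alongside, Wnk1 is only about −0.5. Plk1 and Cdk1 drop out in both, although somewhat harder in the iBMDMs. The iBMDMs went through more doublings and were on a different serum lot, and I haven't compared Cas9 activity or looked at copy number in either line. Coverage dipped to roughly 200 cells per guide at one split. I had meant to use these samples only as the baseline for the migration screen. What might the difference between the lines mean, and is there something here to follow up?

My best bet is that Wnk1 is a real fitness gene in the iBMDMs, and that RAW 264.7 is spared because it lacks ASC. WNK1 limits the chloride and potassium loss that activates NLRP3, so inflammasome-competent knockouts may die by pyroptosis, although that is unproven in unstimulated cultures. Four guides down about sevenfold in both replicates is convincing, and a brief dip to 200 cells per guide wouldn't produce that. Mild Oxsr1 loss with flat Stk39 fits partial redundancy or little SPAK expression.

Plk1 and Cdk1 also fell harder in the iBMDMs, so extra doublings or better Cas9 activity need excluding first. Lethal genes bottom out early, so they could understate that difference. I'll scale each screen between nontargeting guides and core essentials, then see whether moderate fitness genes also fade in RAW. If Wnk1 still stands out, serum or a true difference in dependence becomes interesting. Amplification is less likely, and copy number qPCR would settle it.

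The follow-up is a competition assay in both lines, using one serum lot, two Wnk1 guides and an intergenic cutting control. I'll add ASC and NLRP3 knockouts of our iBMDMs, where depletion should ease if I'm right. I'll sample twice weekly for three weeks, plot against doublings and measure indels around day 5. A WNK463 dose response gives a quick check independent of Cas9, although it inhibits all four WNKs. If the difference holds, I'll try rescue with wild-type WNK1, kinase-dead WNK1 and active OXSR1.

For Friday, I'll call it a solid iBMDM hit, with line specificity unproven and ASC a testable explanation. I should also run the migration screen around day 7 against a same-day input, so that poor growth or death doesn't masquerade as poor migration.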